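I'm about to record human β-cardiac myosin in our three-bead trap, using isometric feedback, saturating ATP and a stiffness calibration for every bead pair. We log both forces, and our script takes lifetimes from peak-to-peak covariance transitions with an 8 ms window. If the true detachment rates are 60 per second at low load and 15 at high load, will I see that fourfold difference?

Bead-to-bead calibration error is what most people would ask about, but you calibrate each pair. I'd look instead at letting one signal declare every ending. False alarms in that signal compete with real endings, and their rates roughly add.

With feedback running, covariance sometimes leaps to the unbound peak while myosin is still attached, perhaps through a conformational change. How often isn't established, but you may well see less than fourfold. Purely for illustration, five false endings per second would give 65 and 20, understating the load sensitivity.

Have the script repair the gaps before it filters or times events. It should bridge a gap only if it is shorter than twice the window, 16 ms for you, and motor-bead force stays off baseline throughout. Then impose the 16 ms dead time and fit with it included. That gap limit is a working rule, so try others too, and report the fraction merged.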